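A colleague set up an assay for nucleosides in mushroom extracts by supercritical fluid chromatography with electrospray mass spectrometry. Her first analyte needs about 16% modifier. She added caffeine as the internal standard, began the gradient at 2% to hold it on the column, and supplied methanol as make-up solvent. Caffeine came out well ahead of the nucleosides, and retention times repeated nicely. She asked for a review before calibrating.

Most people would likewise start low to retain the standard. However, electrospray can pulse in CO2-rich mobile phase despite make-up flow, so caffeine's area may scatter while its retention holds steady. Every ratio inherits that scatter.

She should start near 12%, a few points below what her first nucleoside needs. Because the evidence is preliminary, she should inject spiked extract about six times at each start and compare the precision of raw areas and ratios. The nucleosides must stay resolved. If caffeine merges with the solvent front, she should choose a standard eluting among them.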